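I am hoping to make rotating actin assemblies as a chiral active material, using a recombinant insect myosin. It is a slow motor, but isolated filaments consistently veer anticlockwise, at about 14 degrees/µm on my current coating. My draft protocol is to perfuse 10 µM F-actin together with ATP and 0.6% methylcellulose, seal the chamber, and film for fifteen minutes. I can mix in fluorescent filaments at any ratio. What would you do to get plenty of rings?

The most important change is to use less actin. Heavy loading looks sensible because rings arise through collisions. However, filaments first stream along the perfusion axis and must curve out of those streams to close a loop. Crowding appears to stabilise the streams, suppressing rings well before the surface is full. A longer movie only partly makes up for this.

1. Using sparse filaments, increase the motor coating until curvature levels off. Divide 115 by that curvature for a rough lower estimate of ring diameter in µm. Your present value gives about 8 µm.

2. Target about 15 filaments/µm², around where collective movement begins. Start from 2.4 µM unlabelled F-actin with a known trace of fluorescent filaments.

3. Let the actin attach without ATP and flush away whatever remains unbound. Dense actin delivered with ATP and left unwashed tends to give prolonged two-way streaming. Gentle pipetting might help too, though that is untested.

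4. Calculate density as fluorescent count ÷ area ÷ fluorescent fraction. If one filament in 500 is labelled, you want about 75 visible in 2,500 µm².

5. Leave out the methylcellulose initially, since 0.5% or more destabilises rings.

6. Add ATP and start imaging immediately, with low light and well-spaced frames. A fast motor needs about ten minutes, but yours may need 60–90. Count only rings that last, as early ones can fall apart.

7. Verify that each ring stays put and turns anticlockwise. It is normal for about a tenth of its filaments to travel backwards.

8. If streams remain, lower the loading and check your rinse. If you see only independent circling, raise the loading.

These figures rest mainly on one plant motor, and the lowest workable density is unknown. Prepare chambers on either side of 15 to find what suits your myosin and filament lengths.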